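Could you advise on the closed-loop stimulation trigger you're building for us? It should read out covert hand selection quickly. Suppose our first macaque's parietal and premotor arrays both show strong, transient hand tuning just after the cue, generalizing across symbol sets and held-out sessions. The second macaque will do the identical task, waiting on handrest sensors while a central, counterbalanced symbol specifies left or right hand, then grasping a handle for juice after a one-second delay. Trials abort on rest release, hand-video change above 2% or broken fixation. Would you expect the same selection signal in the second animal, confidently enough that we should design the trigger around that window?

Generalization across symbol sets makes a response to one particular shape unlikely, and held-out sessions argue against a statistical accident. With a central cue and enforced fixation, I am not very worried about gaze either. The first monkey would be doing something reliable and hand-specific just after the cue. What matters for the trigger is whether the task obliges another monkey to do the same thing at the same moment.

Sitting in the chair with both hands down, he sees the symbol and learns that in one second he must lift his right hand. He loses the juice if he lets go, visibly moves or looks away, but nothing stops him from pressing. He could lean slightly into the left rest, unload the right and stiffen a shoulder, then hold that posture until it is time to reach. The sensors stay engaged and the hand video barely changes. That brief adjustment could drive both premotor and parietal neurons through motor commands and proprioceptive feedback. It would also generalize across symbols and sessions, because it follows the meaning of the cue and is well practiced.

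The second monkey could earn exactly the same juice by staying relaxed and preparing late in the predictable delay. His hand tuning might then ramp toward movement with little early transient. I cannot tell that the first animal is bracing, and the signal may well be covert selection, but even then the task does little to enforce its timing. More sessions from one animal cannot show that another will share his strategy.

I would expect hand tuning somewhere in the second animal's trial, but not confidently enough in that window to build around it. I'll keep the trigger timing adjustable and set it from his own recordings before stimulation begins. Meanwhile, please record bilateral forearm and shoulder EMG in a few sessions with the first monkey. If the transient persists on muscle-quiet trials, the early window becomes our starting candidate. If it appears only with bracing, we should train that out before treating it as covert selection.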